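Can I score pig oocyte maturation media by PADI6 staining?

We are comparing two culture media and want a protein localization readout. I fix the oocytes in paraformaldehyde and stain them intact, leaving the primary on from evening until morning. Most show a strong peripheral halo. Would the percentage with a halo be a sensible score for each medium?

Rule out a timing artifact first. In mouse oocytes prepared this way, lattice proteins like PADI6 can acquire a false halo overnight, even while waiting in buffer for staining. Your score could therefore reflect handling. Take freshly fixed, permeabilized cells straight into primary for one hour at room temperature and finish that day. Labs disagree about the effect, and pig cells may need longer, so compare with cells stored overnight before identical staining. If cortical intensity divided by interior intensity increases with storage, suspect the halo. Confirm it in sections before scoring media.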